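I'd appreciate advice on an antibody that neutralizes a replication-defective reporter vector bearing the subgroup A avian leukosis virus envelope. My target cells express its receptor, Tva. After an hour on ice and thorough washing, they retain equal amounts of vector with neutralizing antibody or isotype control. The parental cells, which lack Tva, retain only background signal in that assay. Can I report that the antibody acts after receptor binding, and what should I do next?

Yes, that reading is reasonable. Cold binding can mislead when a virus first tethers to something like heparan sulfate and grips its entry receptor firmly only after warming. The assay then reports the tether, and an attachment defect can go unseen unless particles are also counted at 37°C.

Your parental cells answer that concern. They retain no vector above background, so the wash-resistant signal on your target cells depends on Tva itself. You are already measuring engagement of the entry receptor, and a separate warm binding arm is not needed for this claim.

Proceed in the usual way. Confirm that the binding signal is within its linear range and that the antibody dose matches the neutralizing one. Then bind untreated vector on ice, wash, add antibody, warm the cells and measure reporter expression against the isotype control. Continued inhibition would show that the antibody can act on particles that are already bound.

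Report that Tva-dependent binding on ice was preserved and that the results support a subsequent block. Identifying the exact step will require a penetration or fusion assay.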